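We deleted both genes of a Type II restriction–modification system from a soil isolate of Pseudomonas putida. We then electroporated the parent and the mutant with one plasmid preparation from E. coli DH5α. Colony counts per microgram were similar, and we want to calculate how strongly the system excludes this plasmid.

Write efficiency as U/(RB), where U is uptake, R is fold restriction and B represents other barriers. With equal uptake, mutant divided by parent gives R × B(parent)/B(mutant). Losing the methyltransferase can derepress a nuclease that attacks methylated DNA, raising B(mutant) and hiding a large R.

To make B cancel, inactivate only the endonuclease. With unprotected plasmid, R equals that strain's efficiency divided by the parent's.

How often barriers swap is unknown, so test your two-gene mutant. A swap predicts that it prefers its own plasmid to parent-derived plasmid, and that restoring the methyltransferase improves transformation with methylated DNA only.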